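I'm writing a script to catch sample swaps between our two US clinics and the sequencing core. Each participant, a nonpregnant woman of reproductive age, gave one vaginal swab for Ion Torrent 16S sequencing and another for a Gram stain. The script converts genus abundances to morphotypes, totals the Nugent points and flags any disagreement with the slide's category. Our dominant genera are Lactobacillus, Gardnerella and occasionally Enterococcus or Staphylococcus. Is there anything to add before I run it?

As written, your script would flag correctly matched pairs as swaps. It gives Enterococcus- and Staphylococcus-dominated samples 4–6 for lacking lactobacilli, whereas their smears most often score 0–3. Assign subtypes against VALENCIA's fixed centroids, or provisionally by dominant genus, and make 0–3 the expectation for those two groups. Allow higher scores too, since this expectation rests on few women. Check it by tabulating your blinded slide scores for each subtype. Before declaring any swap, have the slide reread with separate counts of rods and cocci.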